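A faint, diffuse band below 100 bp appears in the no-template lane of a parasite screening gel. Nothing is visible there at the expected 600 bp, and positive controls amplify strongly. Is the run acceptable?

Yes, the run is acceptable. A faint, diffuse band below 100 bp in the no-template lane is almost certainly primer dimer, which forms readily when the primers have nothing else to amplify. Contamination with target DNA would give a 600 bp band, and your positive controls show that the reaction worked.

Score samples by the 600 bp product, counting those with only the small band as not detected, provided any extraction blanks and internal controls also behaved. Record the dimer with the gel image and carry on, as there is no need to repeat the run or replace reagents.

If it becomes strong in sample lanes, it can compete with weak infections. In that case, try these in order:

- Use a hot-start polymerase, or set up on ice and load a preheated block.
- Reduce each primer to about 0.2 µM if you currently use more.
- Raise the annealing temperature by about 2 °C, checking that a diluted positive control still amplifies.

If you sequence positives that also show dimer, use a bead cleanup at about 0.8 volumes or cut out the 600 bp band. Enzymatic cleanup leaves double-stranded dimer behind, which can spoil the start of the read.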